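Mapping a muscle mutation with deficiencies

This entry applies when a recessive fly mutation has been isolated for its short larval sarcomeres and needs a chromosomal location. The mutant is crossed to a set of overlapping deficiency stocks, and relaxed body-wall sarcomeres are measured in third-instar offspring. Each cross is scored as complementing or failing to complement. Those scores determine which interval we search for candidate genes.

Hasty scoring can point to the wrong interval, because a deficiency that reduces larval size may shorten sarcomeres without uncovering the mutation.

1. Use Tubby-free controls rather than TM6B siblings. Tubby shortens sarcomeres and could mask a failure to complement.
2. Measure sarcomere and whole-fibre length in VL3 from similarly sized, uniformly pinned larvae. Changing muscle or stretch adds unrelated differences.
3. Plot the two lengths by genotype in a trial batch. Experience differs among laboratories, so verify the trend in these stocks.
4. Set common fibre-length limits before scoring, such as 400–500 µm, and dissect surplus larvae. This is the main protection against mapping a growth effect.
5. Score from larval means within those limits, listing exclusions. Check balance and fit `sarcomere_length ~ genotype + fibre_length + batch`, because some size difference can remain.
6. Collect again when sizes scarcely overlap, since extrapolation is unreliable. If fibres hypercontract, add unmatched scores and body mass, since matching may remove the phenotype.
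7. Assess crawling before excluding an interval. Weak contraction can lengthen sarcomeres and obscure the defect.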